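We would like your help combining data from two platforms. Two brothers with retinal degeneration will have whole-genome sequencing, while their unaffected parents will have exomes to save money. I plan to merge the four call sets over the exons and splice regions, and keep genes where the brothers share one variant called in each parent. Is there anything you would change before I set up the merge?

I would change the order. An exome pipeline can miss a parent's real allele, conceivably through trouble with a nearby single-base repeat, and your merge would then delete the causal gene despite two correct calls in each brother. Start from the genomes, taking genes where the brothers share two or more rare heterozygous variants. Use the exomes afterward to label origin. When neither exome lists a variant, the underlying parental reads are worth a look before you reject it. Set up the merge to keep the brothers' variants even where both parental columns are empty.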